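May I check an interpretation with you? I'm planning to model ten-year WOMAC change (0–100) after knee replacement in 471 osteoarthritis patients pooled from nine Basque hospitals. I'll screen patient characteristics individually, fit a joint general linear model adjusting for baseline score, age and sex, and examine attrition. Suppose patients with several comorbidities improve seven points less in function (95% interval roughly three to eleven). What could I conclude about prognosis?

The obvious reading is that several comorbidities predict less functional gain. Could pooling hospitals undo that? Hospitals would need to differ substantially in both outcomes and comorbidity mix. But comorbidity varies mostly between patients within each hospital, and hospital usually explains only a few percent of the variation in WOMAC scores. That would widen your interval only slightly, whereas the standard error would have to grow by roughly 75% for it to reach zero.

So your reading holds. Among patients followed for ten years, those with several comorbidities can expect about seven points less improvement on average, plausibly three to eleven, than others of the same age, sex and baseline score.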